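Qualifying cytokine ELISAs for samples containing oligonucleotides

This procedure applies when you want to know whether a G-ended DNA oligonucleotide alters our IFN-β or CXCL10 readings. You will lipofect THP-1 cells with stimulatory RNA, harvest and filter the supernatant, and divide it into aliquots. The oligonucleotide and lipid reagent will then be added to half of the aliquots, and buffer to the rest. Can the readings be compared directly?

The oligonucleotide is added after the cells are gone. When lipofected into these cells, it can suppress translation and viability behind a normal CXCL10 reading, but filtered medium has neither to lose.

1. Match the added volumes, so that dilution is equal.
2. Run paired aliquots on one plate for each cytokine, to avoid plate differences.
3. Divide each treated reading by its buffer reading, because both began with identical cytokine content.
4. Skip viability and translation assays, since no cells were exposed, and treat a reproducible difference as interference with the measurement.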